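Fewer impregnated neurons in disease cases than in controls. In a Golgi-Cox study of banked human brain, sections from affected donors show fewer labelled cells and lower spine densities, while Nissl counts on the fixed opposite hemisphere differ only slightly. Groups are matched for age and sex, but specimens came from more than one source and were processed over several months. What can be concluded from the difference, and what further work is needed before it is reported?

So far, you can conclude only that the groups stain differently. Golgi-Cox labels a small, unpredictable fraction of neurons, so fewer labelled cells does not establish cell loss, and the Nissl counts argue against substantial loss. The spine reduction may be real, but poor impregnation could produce both findings.

Before reporting, work through the following:

1. Tabulate diagnosis against source, preservation method, storage time, postmortem interval, tissue pH, agonal state, thawing, impregnation temperature and staining batch. Tissue condition is the leading alternative explanation, followed by batch drift. Unfixed frozen tissue can autolyse during room temperature impregnation, losing both labelled cells and spines, so uneven handling could mimic disease.
2. Compare groups within each source and batch. If diagnosis coincides completely with either, statistics cannot separate them.
3. Restain a matched subset together, coded, with identical block sizes and solutions. If the tissue was frozen unfixed, also impregnate adjacent 3 mm slabs in an ice-water bath for 30 days, to check whether slowing autolysis narrows the gap in your region. Include a relatively spared region, since equally poor labelling there suggests a tissue or processing effect.
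4. Recount spines blind on fully impregnated neurons, matching layer, cell type and distance from the soma. Treat the donor as the unit, and check whether spine density tracks labelling yield among controls.
5. Confirm independently in the fixed hemisphere, using dye filling if fixation permits, or spinophilin or PSD-95 immunolabelling. Any claim about neuron number needs stereology.

If the spine deficit survives these checks, report it as associated with disease, noting that only impregnated cells were sampled. Otherwise, describe it as unresolved and report labelling yield as a technical observation.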